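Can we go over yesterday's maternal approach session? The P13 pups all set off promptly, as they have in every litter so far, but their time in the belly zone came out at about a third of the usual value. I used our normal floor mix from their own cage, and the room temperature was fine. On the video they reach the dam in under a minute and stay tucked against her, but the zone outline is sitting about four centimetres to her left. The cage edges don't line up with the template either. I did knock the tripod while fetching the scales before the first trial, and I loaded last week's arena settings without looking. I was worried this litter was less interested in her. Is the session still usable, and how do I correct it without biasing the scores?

Yes, the session is usable, provided the dam and pups stayed in view. The knock shifted the camera, so last week's zones were measuring the wrong patch of floor, which is why the cage edges are off too. Pups that set off promptly, arrive within a minute and stay tucked against her give you no reason to suspect reduced interest. I wouldn't retest them, since they would be older and no longer naive.

Keep the original analysis and make a copy of the arena settings. On a frame without a pup, realign the arena to the cage corners and recalibrate the scale against a known cage dimension, because the knock may have changed the angle as well as the position. Then place the belly zone by your usual rule, with the same real size and the same position relative to the dam. Do this with tracks and scores hidden, or ask a colleague who doesn't know the groups, so the zone can't be drawn around where the pups ended up.

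Compare the first and last videos to confirm that the camera stayed put. If it did, apply that one correction to every trial, leaving detection thresholds and scoring rules unchanged. Retrack from the raw video, as the old arena boundary may have clipped some paths, and regenerate all the measures, including latency and distance.

To check the result, have someone score three or four trials by hand, blind to group. Judge the correction by agreement with those scores, and accept it whether or not it returns to your usual value. If the tracker loses pups against her fur, hand score the whole session using the same zone definition.

Record the knock and the correction in your notes. For next time, tape the tripod's foot positions on the floor, mark the cage position, and check the overlay on the live image before the first pup goes in.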